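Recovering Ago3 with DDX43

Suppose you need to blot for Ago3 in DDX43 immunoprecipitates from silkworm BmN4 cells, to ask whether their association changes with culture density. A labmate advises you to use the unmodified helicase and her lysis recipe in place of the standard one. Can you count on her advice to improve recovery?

Yes, if her recipe swaps magnesium for EDTA. In these cells, magnesium lysis recovers less of this complex.

1. Express wild-type DDX43. The E→Q substitution that traps Vasa's partner yields less Ago3 here without added ATP, although it clamps RNA when ATP is supplied.
2. Lyse and wash with 1 mM EDTA, adding neither magnesium nor ATP, because this improves the yield.
3. Include a portion with magnesium plus ATP or AMP-PNP, since helicase partners can either require nucleotide or be displaced by it.
4. Give each buffer a tag-only control to measure background, and begin your density comparison in EDTA.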